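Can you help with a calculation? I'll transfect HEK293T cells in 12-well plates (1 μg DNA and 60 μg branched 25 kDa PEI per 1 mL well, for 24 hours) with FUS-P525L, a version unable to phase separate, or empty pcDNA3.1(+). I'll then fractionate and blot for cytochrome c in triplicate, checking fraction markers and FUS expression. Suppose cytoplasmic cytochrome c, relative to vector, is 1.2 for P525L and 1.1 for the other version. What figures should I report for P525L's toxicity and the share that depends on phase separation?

The arithmetic would give a 20% increase for P525L and 10% for the other version, so (1.2 − 1.1)/(1.2 − 1.0) suggests that half depends on phase separation. That interpretation needs the vector cells to be a reasonably healthy baseline, and your PEI dose makes that unlikely.

A usual dose is roughly 2 to 3 μg of PEI per μg of DNA. You have 60, so nearly all of it will be free polymer, at close to 60 μg/mL for 24 hours. Branched 25 kDa PEI typically becomes substantially toxic at roughly 10 to 20 μg/mL, and it damages plasma and mitochondrial membranes, releasing cytochrome c itself. I would expect extensive injury in every well, including vector.

Normalising to vector won't repair this. A high background compresses the ratios, the releasable pool may be largely spent, and detached or leaky cells take their cytochrome c out of your sample. Any FUS effect would be measured in stressed survivors, and stress itself alters FUS condensation. Fraction markers and FUS expression could look acceptable despite all this.

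I wouldn't report 20% toxicity or a 50% share from these conditions. Check whether 60 μg is a transcription or stock concentration error. If it is real, titrate around 2 to 3 μg per well, and confirm that vector cells match untransfected cells in viability and cytosolic cytochrome c. Then repeat with matched FUS expression and calculate the share as (P525L − variant)/(P525L − vector), describing it as a share of the excess cytochrome c release.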